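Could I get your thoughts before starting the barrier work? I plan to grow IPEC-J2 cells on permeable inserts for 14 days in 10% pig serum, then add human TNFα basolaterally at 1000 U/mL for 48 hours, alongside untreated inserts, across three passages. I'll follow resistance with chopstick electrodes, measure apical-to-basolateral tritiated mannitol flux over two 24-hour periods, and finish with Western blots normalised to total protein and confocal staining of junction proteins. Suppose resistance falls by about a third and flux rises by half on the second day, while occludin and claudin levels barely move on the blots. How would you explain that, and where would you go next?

I first wonder whether methods developed on lines such as Caco-2 and MDCK transfer to these cells. They rely on a confluent layer whose resistance stands well above the blank, and on mannitol passing mainly between cells. IPEC-J2 cells in pig serum have much lower resistance than in fetal bovine serum, but typically still a few hundred ohm square centimetres, enough to resolve this change after blank subtraction at a steady temperature. Mannitol remains a suitable tracer, and human TNFα is active on pig cells.

I also notice that losing a third of the resistance means conductance rises by half, matching the flux. An electrode artefact would not move mannitol, so the leak looks real.

Could cell death explain it? A few gaps could produce that much leak without changing the blots, so I would check, although TNFα alone often loosens junctions without extensive killing. Steady blots are no contradiction, because they measure total protein regardless of where it sits.

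My reading is that TNFα has increased paracellular permeability, most likely by redistributing junction proteins and tightening the surrounding actomyosin ring. I would next examine the confocal stacks for occludin internalisation, altered ZO-1 and claudin patterns, and gaps, adding cleaved caspase-3 staining and LDH release. Then I would measure myosin light-chain phosphorylation and test whether inhibiting its kinase preserves both resistance and mannitol exclusion, with a caspase inhibitor alongside to separate junction remodelling from apoptosis.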